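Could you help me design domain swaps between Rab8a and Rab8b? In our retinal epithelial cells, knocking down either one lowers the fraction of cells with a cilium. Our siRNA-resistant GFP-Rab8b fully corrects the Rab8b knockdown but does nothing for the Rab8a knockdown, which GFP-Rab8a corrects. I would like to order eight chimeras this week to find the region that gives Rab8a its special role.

Hold the order until you know there is a difference to map. GFP could leave Rab8b enough activity for its own job but too little for Rab8a's, even in the same assay.

Repeat both knockdowns with empty vector and with resistant, untagged Rab8a or Rab8b, expressing GFP separately. Include your fusions and control cells, and compare expression by immunoblot. If untagged Rab8b replaces Rab8a, your chimeras might only map sensitivity to the tag. Order them if it still fails despite adequate expression and self-rescue, while untagged Rab8a succeeds.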